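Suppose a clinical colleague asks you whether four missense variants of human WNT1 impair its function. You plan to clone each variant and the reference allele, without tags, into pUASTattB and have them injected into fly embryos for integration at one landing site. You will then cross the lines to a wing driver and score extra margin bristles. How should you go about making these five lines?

Build all five in pJFRC81-Insulated-GGA at ZH-86Fb, which yields lines for every untagged fly Wnt. In pUASTattB, five fly Wnts can kill injected animals without Gal4, and then cooling, dilution and extra embryos fail. If promoter leak is responsible, you might recover only your most damaged variants. Labs differ over Wg, WNT1's counterpart, with some getting working pUASTattB lines, and the human protein could behave differently in either vector. So inject the insulated reference allele into about 250 embryos beside a harmless control, and send the variants once it gives comparable survival and founders.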